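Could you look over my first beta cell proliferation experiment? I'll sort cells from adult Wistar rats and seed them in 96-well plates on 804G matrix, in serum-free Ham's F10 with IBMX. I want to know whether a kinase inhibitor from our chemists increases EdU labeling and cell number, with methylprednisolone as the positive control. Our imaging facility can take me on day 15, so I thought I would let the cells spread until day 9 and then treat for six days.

Keep the booking, but move the first dose to day 1. Under your conditions, the cells lose their proliferative response to methylprednisolone by day 6 while remaining viable. Starting on day 9 would cost you your positive control and make a negative for the inhibitor uninterpretable. The loss could be specific to steroids or reflect deepening quiescence, and neither idea has been tested, so give the inhibitor the same early start.

1. Seed enough wells for inhibitor, methylprednisolone and matched vehicle, with separate sets for counting and EdU.
2. After overnight attachment, count live cells and add the treatments, using 1 µM methylprednisolone. A day 3 start also raises DNA synthesis, but you want cell numbers, and that gain is established only for dosing from the start of culture.
3. Renew medium and compounds on days 4, 7, 10 and 13. Continuous steroid keeps DNA synthesis elevated through day 15.
4. Add 10 µM EdU on day 12, include it again in the day 13 change, and fix on day 15.
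5. Count live cells on day 15 and divide by the day 1 count. Expect about 1.5-fold expansion with the steroid, and compare both treatments with vehicle.

If something forces you to start after day 3, check that schedule first. Split one preparation and begin 1 µM methylprednisolone on day 1 or on the proposed day. Treat each for six days, with EdU in the final 72 hours and vehicle wells of the same age. Similar responses clear the schedule for this steroid only. A weaker or absent late response means you need early dosing. If neither responds, troubleshoot the cells, dose and EdU detection.

In the main run, if the steroid wells expand and the wells given inhibitor from day 1 do not, report that the inhibitor gives no expansion at that dose.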